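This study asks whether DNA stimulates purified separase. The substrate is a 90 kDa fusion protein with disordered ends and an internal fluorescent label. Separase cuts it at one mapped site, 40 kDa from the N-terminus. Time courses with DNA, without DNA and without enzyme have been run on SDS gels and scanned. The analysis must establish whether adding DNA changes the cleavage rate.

We will quantify the existing scans by standard densitometry. An internal label can conceal proteolysis when only a short terminal peptide is removed and the remainder migrates with the substrate, which calls for labeling that terminus. Here, the only cut yields 40 and 50 kDa pieces, both far below the starting band, so the present label is suitable.

Full-length intensity will be normalized to time zero, and initial rates will be compared across replicates. Faster loss with DNA, matched by product formation and absent without enzyme, will be scored as stimulation.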